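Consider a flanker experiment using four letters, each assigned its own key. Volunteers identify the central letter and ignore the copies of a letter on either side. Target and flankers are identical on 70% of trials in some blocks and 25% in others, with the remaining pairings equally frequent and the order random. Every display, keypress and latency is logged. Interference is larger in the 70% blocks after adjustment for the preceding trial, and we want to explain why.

Suppose a flanker retrieves the response made when it last served as flanker, saving b milliseconds if that response is required again. Take k responses, congruent proportion p and accurate responding.

The earlier response was the flanker's own key with probability p, and each other key with probability (1 − p)/(k − 1). These are therefore the match probabilities on congruent and incongruent trials, respectively. Retrieval adds to interference

b[p − (1 − p)/(k − 1)] = b(kp − 1)/(k − 1).

Subtracting between blocks gives

interaction = bk(p₁ − p₂)/(k − 1).

Here that equals 0.6b, without any change in attention. Previous-trial covariates miss much of it, because the flanker usually last appeared further back.

To estimate b, find each flanker's latest earlier occurrence within person and block, before exclusions. Code `match` as +0.5 for the same response and −0.5 otherwise. Drop first appearances and trials with current, preceding or retrieved errors. Fit multilevel models of `congruency * block_type` with and without `match` on identical trials.

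Laboratories report mixed results, so check whether your interaction falls by about 0.6b. If it vanishes, retrieval suffices. Any remainder could reflect control or contingency learning.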